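A test for something new will also count whatever was already present, if the two share the feature tested.

Consider mice given a strain of Staphylococcus aureus. Recovered colonies are commonly identified from seven conserved genes, but the animals' own staphylococci can be identical at all seven. Colonisation may then appear complete when the newcomer never took hold. Finer typing, compared against samples taken beforehand, should separate them.

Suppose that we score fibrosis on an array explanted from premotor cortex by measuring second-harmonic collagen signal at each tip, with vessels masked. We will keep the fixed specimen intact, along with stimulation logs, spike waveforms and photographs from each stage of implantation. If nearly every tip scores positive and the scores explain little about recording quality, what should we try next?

The score rests on one trait that old and new tissue share, so it can count both.

| Role | Mice | Array |
|---|---|---|
| Target | Introduced strain | Scar |
| Shared trait | Sequence type | Collagen |
| Already present | Resident bacteria | Pia |
| Finer identifier | Strain-specific typing | Vessel paths |
| Baseline | Earlier cultures | Pre-insertion photograph |

Pia pulled onto the tips during removal would exaggerate fibrosis and could hide its relationship to recording quality. The comparison stops at identity, however, since pia might also cover tips that never went through it.

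Next, take off the vessel mask. Trace vessels across the whole array, viewed facing the tips, and superimpose their mirror image on the implant site as photographed before insertion. Agreement indicates native pia. Then inspect those electrodes' waveforms: large spikes, late sessions included, support displacement at removal, while poor recordings leave both explanations standing. Repeat the analysis without counting pia as fibrosis.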